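Lead-containing ions let a mass spectrometer detect chlorine by forming lead chloride. Phosphorus in a sample uses up many of those ions yet only slightly weakens the chlorine signal, probably because the resulting phosphate ions remain reactive. Anyone who divides by the surviving original ions reports chlorine that isn't there.

Behavioural labs can err in the opposite direction. Mice unused to injections may drink extra water after one, probably from stress. Sugar solution then forms less of their total intake, and an undiminished appetite looks like lost pleasure. Each measurement has a yardstick that responds to the conditions.

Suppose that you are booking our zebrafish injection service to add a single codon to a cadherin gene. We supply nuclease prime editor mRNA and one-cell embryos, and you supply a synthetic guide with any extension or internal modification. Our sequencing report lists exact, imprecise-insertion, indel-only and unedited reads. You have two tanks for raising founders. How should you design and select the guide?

Selection requires a score, and a score measured against something that varies between candidates can reward the wrong one. The tempting choice is precision, or exact reads over edited reads. Faulty edits enter that total as water enters a mouse's intake. An abasic spacer in a springRNA reduces those containing scaffold, lowering the reference as phosphorus does. Precision can then double while your two tanks hold no more founders.

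We recommend a pegRNA with a short homology arm. On evidence from a few loci, expect exact insertions in roughly a tenth to a quarter of all reads, against a few percent for springRNAs. The spacer, useful in human cells, does not detectably raise that figure in embryos. Order an end-protected guide running from scaffold to about 13 nt of homology, the reverse-complemented codon and a 10–13 nt primer-binding site. Request incubation at 32°C and about ten single-embryo amplicons, then select on exact reads over all four categories combined.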